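Why would a blocker push a signal the wrong way?

S0859 inhibits bicarbonate uptake in cultured airway lining and should lower the current across it. At first the current rises, probably because chloride channels open too, so early inhibition looks weaker than it is.

Ranolazine blocks a sodium current that prolongs each electrical pulse in heart cells. In mouse cells the pulse nevertheless lengthens, probably because other currents are affected. Both recordings seem to blend an intended action with an unintended one.

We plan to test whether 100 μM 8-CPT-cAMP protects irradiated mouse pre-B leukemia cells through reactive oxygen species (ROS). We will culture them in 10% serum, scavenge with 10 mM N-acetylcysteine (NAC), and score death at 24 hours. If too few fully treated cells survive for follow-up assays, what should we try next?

Again, one inhibitor could reach the outcome by two routes.

| Tool | Intended action | Extra action |
|---|---|---|
| S0859 | Blocks bicarbonate uptake | Probably opens channels |
| Ranolazine | Blocks sodium current | Probably alters other currents |
| NAC | Removes ROS | May kill alongside the agonist |

In human B-cell precursor leukemia, NAC plus 8-CPT-cAMP causes apoptosis without irradiation, mimicking ROS-dependent protection. In mouse cells this remains a suspicion.

Test unirradiated cells with vehicle, each compound and both. If the pair kills clearly more than either alone, change scavenger. An airway transient can be waited out or roughly subtracted, but this killing cannot, and lower NAC doses aren't known to be safe. Try 100 μM ascorbate an hour before the agonist, repeat the combination test, and confirm that ROS fall.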